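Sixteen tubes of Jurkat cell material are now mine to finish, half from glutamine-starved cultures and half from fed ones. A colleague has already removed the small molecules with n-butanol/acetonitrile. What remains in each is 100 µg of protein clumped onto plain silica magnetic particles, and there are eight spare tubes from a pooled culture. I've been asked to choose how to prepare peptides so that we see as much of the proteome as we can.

My habit would be regular trypsin at 1:50 overnight on the bench, but on these clumps that risks giving up as much as a quarter of the identifiable proteins. Worse, I might never notice. The peptides that do come off tend to be fully cleaved, so the missed-cleavage report would flatter the weaker preparation. Perhaps the aggregates need heat or denaturant to open up, though that is unproven.

I'll plan on the heat-stable rapid enzyme. Each tube gets 100 µL of rapid digestion buffer, made to 5 mM TCEP and 20 mM chloroacetamide, plus 10 µg of rapid trypsin. After 40 minutes in the thermomixer at 60 °C and 1,000 rpm, I'll take the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt it.

Since this hasn't been widely verified, the spares go first, four hot and four overnight. Whichever gives more proteins and peptides, fuller coverage and tighter replicates gets the real samples, even if its cleavage statistics look less tidy.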